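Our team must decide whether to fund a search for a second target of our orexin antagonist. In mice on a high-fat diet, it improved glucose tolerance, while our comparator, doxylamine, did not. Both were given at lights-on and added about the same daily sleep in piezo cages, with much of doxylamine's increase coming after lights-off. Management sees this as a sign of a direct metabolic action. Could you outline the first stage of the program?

Doxylamine's extra sleep falls largely in the active phase, which is a warning of sedation. Piezo scoring relies on immobility and regular breathing, so drowsy but awake mice can inflate the total. Your compound might improve glucose tolerance just by producing more real sleep, leaving no second target to find.

Modest errors are enough. In a mouse awake for twelve hours, misreading an additional one in twelve waking minutes creates an hour of false sleep.

Make stage one an EEG/EMG check, with piezo running alongside, in mice on the same diet. Test vehicle and both compounds at the existing doses at lights-on, balancing the order and allowing washout. Score wake, NREM and REM hourly. Separately for light and dark, compute bias as piezo minus EEG sleep, and true gain as piezo gain − (drug bias − vehicle bias). The nighttime pattern alone does not prove an overcount.

Treat the compounds as matched only when confidence intervals for their EEG total and NREM differences exclude a substantial part of the gain. Failing that, adjust doses by EEG and repeat the glucose test before funding the search. Even a confirmed match leaves sleep depth as an alternative to a second target.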